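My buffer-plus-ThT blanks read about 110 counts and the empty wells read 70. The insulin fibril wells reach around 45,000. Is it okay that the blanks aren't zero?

Yes, that's completely normal. The empty wells show background from the plate and reader, and the extra 40 counts come from the buffer and the weak fluorescence of free ThT. Your fibril signal is about 400 times the blank, which is an excellent window.

Subtract the mean buffer-plus-ThT reading from your samples and carry on. It already includes the empty-well background, so don't subtract that as well. Keep the gain fixed between runs you want to compare.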